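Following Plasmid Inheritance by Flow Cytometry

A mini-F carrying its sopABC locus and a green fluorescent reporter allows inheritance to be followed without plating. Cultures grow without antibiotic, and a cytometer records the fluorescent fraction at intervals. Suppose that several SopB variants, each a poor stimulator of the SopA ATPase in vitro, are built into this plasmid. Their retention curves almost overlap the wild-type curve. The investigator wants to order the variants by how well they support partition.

Counting more cells will not remove the main obstacle: making partition proteins beside their centromere can conceal serious defects, even under a constitutive promoter. Repeat the measurement with a reporter plasmid that keeps sopC but lacks sopAB and any killing system. Supply each operon from a compatible low-copy vector, tune expression until wild type stabilizes fully, and select only for that vector. Compare mutant and wild-type loss per generation, since slight differences may now become hundreds-fold. Report both arrangements. The original shows natural tolerance, and the separated one ranks variants without estimating natural loss.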